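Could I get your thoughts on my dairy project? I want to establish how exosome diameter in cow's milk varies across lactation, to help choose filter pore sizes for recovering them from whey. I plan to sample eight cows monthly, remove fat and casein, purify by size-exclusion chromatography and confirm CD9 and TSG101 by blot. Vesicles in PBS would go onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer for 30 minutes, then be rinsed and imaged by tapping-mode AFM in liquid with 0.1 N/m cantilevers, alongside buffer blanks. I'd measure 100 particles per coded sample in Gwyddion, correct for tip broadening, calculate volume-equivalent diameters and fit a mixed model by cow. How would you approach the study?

Your comparison depends on an AFM particle representing the same thing in early and late lactation. Tip broadening worries me little, since you correct for it, and soft cantilevers in liquid should limit compression at gentle setpoints. Buffer blanks cover debris from the substrate and reagents.

Particle identity is harder. Activated carboxyl groups capture anything with accessible amines, including residual casein micelles and protein aggregates. These overlap exosomes in size, so size-exclusion chromatography will not reliably remove them. CD9 and TSG101 blots show that vesicles are present, but not that the hundred objects you measured are vesicles. Because casein content, mineral balance and proteolysis change through lactation, a changing contaminant fraction could look like a diameter trend. Neither the blanks nor the mixed model would reveal that.

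The surface also matters. Vesicles flatten on attachment, and the hydrophobic octanethiol may encourage spreading or rupture. Volume-equivalent diameter corrects for flattening only if they retain their water. Any loss may vary with membrane composition, and therefore with month, so I would not assume a constant offset. A 30-minute capture also tends to favour smaller, faster-diffusing particles. Underestimating diameter could lead you to an unnecessarily tight filter, although deformable vesicles can also pass through pores smaller than themselves.

I would keep the sampling and analysis, with two additions piloted on early, middle and late milk. First, image matched aliquots with and without Triton X-100 treatment before deposition. Vesicles should largely disappear while casein particles mostly persist, and a substantial surviving population would mean improving purification before continuing. Second, size the same preparations by cryo-electron microscopy, counting only bilayer-bound particles, to see whether the AFM offset stays constant. I am fairly confident that contamination is a real risk, and less sure that deformation varies enough to distort the trend.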